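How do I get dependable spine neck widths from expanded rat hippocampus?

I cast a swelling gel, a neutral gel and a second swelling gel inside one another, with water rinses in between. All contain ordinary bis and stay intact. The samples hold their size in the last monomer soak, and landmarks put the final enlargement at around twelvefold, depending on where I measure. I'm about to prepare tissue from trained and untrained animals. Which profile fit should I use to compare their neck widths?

Check your gels first, because no profile fit corrects uneven enlargement. Partly reacted bis leaves attached vinyl groups that survive rinsing and can tie successive networks together, potentially distorting those necks.

After each of your first two gels, consume these groups with 0.2% ammonium persulfate plus 0.2% TEMED in monomer-free water, shaking gently for 2.5 hours at 37 °C. Rinse for 30 minutes at 37 °C and 30 minutes at room temperature.

The payoff isn't well quantified, so compare before-and-after registration errors in treated and untreated slices. Then fit widths and divide by measured expansion.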